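Where does an error go when a fit isn't allowed to correct it? In brain imaging, a resting scan can be divided into a preset number of networks. Allow too few, and the connections come out denser and less consistent between people, probably because distinct signals must share one time course.

In enzymology, a radical is often counted by fitting absorbance with spectra of the separate proteins. If a binding partner dims the radical, possibly by shielding it, the fit reports too little. In both cases, an assumption that cannot move appears to distort an estimate that can.

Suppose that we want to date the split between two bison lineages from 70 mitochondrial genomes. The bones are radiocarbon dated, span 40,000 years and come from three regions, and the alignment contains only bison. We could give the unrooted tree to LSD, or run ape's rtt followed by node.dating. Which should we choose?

The second route settles an unknown before fitting, so later estimates must accommodate any mistake in it. The root corresponds to the network count or reference spectrum, and branch durations are left to adjust. Because rtt chooses the root by a regression that ignores shared ancestry, it can choose wrongly, giving branches too much or too little time for their substitutions. The split could move either way.

Choose LSD with root search enabled, so that root and dates are estimated together. The evidence for this comes from simulations of much shorter timescales, so for bison the risk is a suspicion to test. Run both routes, compare their roots, and simulate substitutions on each dated tree to see whether they reproduce the observed branch lengths. If only the regression-rooted tree fails, suspect its root and keep the joint fit.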